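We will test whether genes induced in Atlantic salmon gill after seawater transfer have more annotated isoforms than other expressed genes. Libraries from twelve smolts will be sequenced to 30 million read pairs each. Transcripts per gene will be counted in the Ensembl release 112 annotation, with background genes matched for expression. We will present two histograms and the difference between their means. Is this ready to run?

Comments. Well-expressed genes may be better annotated, but the matched background already allows for that.

Less secure is the step that averages the lengths of lists compiled by someone else's software. If a program stops keeping entries at some number, every longer list is recorded at that length. Averages then fall short, and usually fall furthest in the group with the most long lists.

Here each list is a gene's transcripts. Should the seawater genes be rich in isoforms, their lead over the background would probably shrink, and you might dismiss a real difference.

In this salmon release, counts stop at ten per gene. A technical cap is the likely explanation, though it is unconfirmed, so read ten as "ten or more". The file shows how many genes reach that value, but cannot tell you what they are missing. Amend the protocol as follows.

1. Tabulate distinct transcripts per gene in the complete, unfiltered annotation, and inspect the tail.
2. End both histograms at ten, marking that bin as possibly including higher counts.
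3. Report the fraction of each set in that bin.
4. Exclude those genes from both means, while keeping them in the expression analysis. The means will describe only genes below ten, and should not be called corrected.
5. Run a permutation Wilcoxon test stratified by expression, first without those genes and then with them tied at the top. If the conclusions differ, report that the result depends on uncertain counts.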